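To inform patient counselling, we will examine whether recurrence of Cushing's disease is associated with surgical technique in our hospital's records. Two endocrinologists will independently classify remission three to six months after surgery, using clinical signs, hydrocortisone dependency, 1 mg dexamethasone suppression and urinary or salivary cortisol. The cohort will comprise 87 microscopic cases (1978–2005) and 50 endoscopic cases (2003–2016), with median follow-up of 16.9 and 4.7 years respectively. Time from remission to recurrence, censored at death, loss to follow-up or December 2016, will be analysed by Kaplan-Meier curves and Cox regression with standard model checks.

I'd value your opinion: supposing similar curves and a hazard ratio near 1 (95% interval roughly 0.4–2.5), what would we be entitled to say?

Let's start with what survival methods were built around, which is death. It has a clear date, means the same thing in every decade, and can be analysed provided that people leaving observation have the same outlook as those staying. We need to see how well recurrence fits.

Our follow-up is very unequal, and Cushing's can return after a decade or more. Crude percentages would therefore flatter endoscopy. But Kaplan-Meier and Cox compare patients at the same time since remission, and censoring at December 2016 is largely unrelated to individual prognosis. The design handles this, although the comparison only covers the years when both groups still have reasonable numbers at risk.

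Recurrence also differs from death in being dated when we detect it, and technique nearly coincides with era. Modern salivary testing may find relapse earlier, while better imaging may change who has surgery. Uniform remission review helps align the starting populations, and detection shifts of months matter little over years. Era effects could move the estimate somewhat, so we shouldn't call it causal, but they would have to be around two-and-a-half-fold to be concealing a clear difference at this precision.

That precision is our main limit. Working backwards from 0.4–2.5, we have roughly twenty informative recurrences. Both a halving and a doubling of the hazard remain compatible with the data, so we haven't shown equivalence.

We can therefore say that, among patients achieving remission at our hospital, we found no evidence that recurrence differs by technique over roughly the first five years, although a clinically important difference remains possible. For counselling, we would give five-year recurrence estimates with their intervals, explain that longer-term figures come mainly from microscopic surgery, and recommend lifelong surveillance after either operation.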